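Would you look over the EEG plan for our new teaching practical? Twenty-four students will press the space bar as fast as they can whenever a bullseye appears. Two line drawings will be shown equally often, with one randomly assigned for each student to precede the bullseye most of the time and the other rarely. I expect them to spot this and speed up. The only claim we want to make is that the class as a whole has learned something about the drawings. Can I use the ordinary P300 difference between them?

Subtract the low-probability average from the high-probability average for each student, and test that difference across the class. This answers your question directly.

More work is needed when someone wants to read that difference as knowledge separate from performance. In young adults who can report the rule, it can become undetectable among trials of equal response time, while a similar difference separates fast and slow trials with the predictive cue. Labs have obtained different results, so anyone making that claim should run both comparisons on their own recordings, with equally small unmatched sets as a control.

You are claiming only that the class learned. Your drawings are equally frequent and randomly assigned, so a reliable difference is evidence of learning, whether it comes from knowing the relation or from using it. Faster responding is itself part of what you hope to teach them to see.

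1. Decide beforehand which late blocks to analyse, leaving students time to pick up the relation.

2. Fix your parieto-occipital electrodes, a window of 300–600 ms after the drawing, and your statistical test. Schedule the bullseye so that it falls after this window.

3. Apply identical baseline correction and artefact rejection to both drawings. Keep all usable trials from those blocks, without pairing them by speed.

4. Calculate each student's mean amplitude for each drawing, and take high minus low.

5. Test those differences against zero, for example with a one-sample t test, and give the mean with its confidence interval.

6. Interpret the result for the class as a whole. An absent difference would not show that they failed to learn.

Go ahead with the ordinary subtraction, and if the difference is reliable, report that the class learned.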